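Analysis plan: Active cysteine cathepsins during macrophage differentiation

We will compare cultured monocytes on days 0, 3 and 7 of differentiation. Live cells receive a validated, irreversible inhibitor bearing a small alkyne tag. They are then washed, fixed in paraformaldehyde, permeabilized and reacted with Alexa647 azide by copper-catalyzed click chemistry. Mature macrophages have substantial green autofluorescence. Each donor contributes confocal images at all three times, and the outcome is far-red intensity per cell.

The brightness of an inhibitor stain depends on how well the probe bound in the form that the enzyme encountered. When a bulky dye is already attached at that moment, it acts as part of the ligand and can greatly reduce affinity. Such probes need their dye selected for binding, and need testing in the final fixed preparation.

In this design, the inhibitor bonds covalently to its target in living cells before any dye is present. Alexa647 cannot influence that step, and the bound inhibitor will not wash out. We will therefore keep Alexa647 for its low background, without comparing the potency of different dye conjugates.

Images will be acquired at constant settings below detector saturation. We will segment cells, measure integrated far-red intensity and subtract the median of matched cells that underwent the click reaction without receiving probe. Wells pretreated with untagged inhibitor will confirm specificity. Corrected values will be summarized for each donor and day, and changes from day 0 will be reported with confidence intervals, treating the donor as the unit of replication.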